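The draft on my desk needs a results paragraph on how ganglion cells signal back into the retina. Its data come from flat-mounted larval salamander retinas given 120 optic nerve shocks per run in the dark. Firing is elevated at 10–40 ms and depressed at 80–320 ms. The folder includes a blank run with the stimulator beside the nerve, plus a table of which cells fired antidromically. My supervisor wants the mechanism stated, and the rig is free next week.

The standard argument says that excited cells lacking antidromic spikes must be driven through gap junctions, given a blank bath control. Its flaw is that an excitability change produced by stimulating the nerve would pass both checks. I could end up greatly exaggerating coupling.

The best use of next week is therefore to record cells firing above 1 Hz before and during 100 µM meclofenamic acid. I will test the early and late bins individually against the 320 ms baseline, using a trial bootstrap with Bonferroni correction. Disappearance of the depression will be my sign that the gap-junction blocker took effect. A separate run with 100 µM picrotoxin and 1 µM strychnine will show whether that depression also needs inhibition, as a route through coupled amacrine cells would.

If the elevation persists, my paragraph will rest its feedback claim on the depression. I will write that coupling alone probably cannot explain the elevation and that a passing change in intrinsic excitability might contribute. I must also admit that residual coupling, chemical excitation and efferent fibers remain untested.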